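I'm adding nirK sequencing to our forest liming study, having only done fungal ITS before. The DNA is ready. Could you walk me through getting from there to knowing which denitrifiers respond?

The workflow is much like ITS, with different primers and a protein-level check. I'd use F1aCu/R3Cu (about 470 bp) with Illumina overhangs. It's widely used but favours Alphaproteobacteria, so add clade-specific primers or metagenomics if broad coverage matters.

Test a few limed and control samples first, using 10 ng DNA in 25 µL, 0.5 µM primers, 0.4 µg/µL BSA and 30 to 35 cycles, with an annealing gradient of 55 to 62 °C. Dilute tenfold if humics inhibit, and gel-purify if extra bands persist. Pool triplicate reactions, bead-clean at 0.8×, index for eight cycles and sequence at 2 × 300, aiming for 20,000 to 30,000 reads per sample. Include blanks and a known denitrifier.

Trim primers with cutadapt and denoise in DADA2, leaving at least 20 bases of overlap. Skip ITSx and UNITE. Instead, translate the sequences, discard those with stops, frameshifts or no NirK match, and place the rest on a reference tree. Report clades, because horizontal transfer makes genus names unreliable. It can also scatter a classifier's votes among unrelated taxa, leaving many sequences named only as Bacteria. If you use one, prefix every rank of each reference lineage with its nirK clade (CladeX_Bacteria;CladeX_Phylum; and so on) so votes can accumulate by clade. The gain for nirK is uncertain, so compare with plain lineages on held-out references.

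Test the overall liming effect with PERMANOVA, respecting blocks and treating plots as replicates, then identify responders with ANCOM-BC2. Add nirK qPCR to distinguish growth from shifts in proportion. Save some DNA for nirS and nosZ too, since nirK covers only some denitrifiers and raising pH often favours nirS types.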